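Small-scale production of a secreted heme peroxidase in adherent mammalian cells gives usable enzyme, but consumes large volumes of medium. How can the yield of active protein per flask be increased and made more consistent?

Your best bet is to keep a dense, high-expressing stable culture in less medium, harvest it repeatedly and support heme incorporation, since secreted protein can be inactive through missing heme or peroxide damage.

1. Start from a banked clone or sorted pool chosen for secreted activity, and fix the seeding density and passage range.
2. At 80 to 90% confluence, switch to 15 to 20 mL per T175, using 1 to 2% serum or a serum-free production medium. Poly-D-lysine helps loosely attached cells survive the changes.
3. Compare hemin at 2 to 10 µM with 5-aminolevulinic acid at 0.1 to 0.5 mM in six-well plates. Include supplemented cell-free blanks, because hemin itself has peroxidase activity.
4. Also try about 0.5 µM catalase, especially in low serum. Peroxide from cells and light-exposed medium irreversibly inactivates secreted myeloperoxidase, though other peroxidases need testing. Catalase consumes assay peroxide, so immunocapture or purify your enzyme before measuring activity.
5. Harvest and refeed every 48 to 72 hours for three to five rounds, sooner if the medium yellows, or daily if using catalase.
6. Clarify each harvest, freeze it at −80°C and pool before purification to even out variation.

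Judge each change by total activity per flask and activity per amount of enzyme. Plenty of protein with little activity points to heme loading or, if catalase helps, peroxide damage. If both are low, try 1 to 2 mM sodium butyrate or production at 32 to 33°C, although butyrate can shorten the culture's life.

If medium use is still excessive, a two-compartment membrane flask concentrates the product and saves serum. For much larger amounts, adapt the line to suspension.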